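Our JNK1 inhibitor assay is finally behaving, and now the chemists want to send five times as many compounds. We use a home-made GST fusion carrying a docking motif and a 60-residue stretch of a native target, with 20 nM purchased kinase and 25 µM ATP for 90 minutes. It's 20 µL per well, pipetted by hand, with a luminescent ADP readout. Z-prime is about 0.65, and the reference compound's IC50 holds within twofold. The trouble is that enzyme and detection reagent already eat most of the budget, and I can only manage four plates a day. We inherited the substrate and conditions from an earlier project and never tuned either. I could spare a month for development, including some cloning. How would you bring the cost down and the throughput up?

I'd miniaturise the assay and spend the rest of the month improving the substrate. Smaller wells cut both reagent bills, while a faster substrate saves further enzyme and time.

- In week one, move to 5 µL reactions in white, low-volume 384-well plates, scaling detection reagents proportionally. That cuts reagent cost fourfold. Seal and spin the plates, and borrow a dispenser or use an electronic 16-channel pipette. Ask for compounds supplied ready to assay.
- Meanwhile, titrate the existing substrate, roughly 1 to 30 µM, since it may simply be limiting. Keep ATP at 25 µM so IC50s remain comparable.
- In weeks two and three, make six to eight variants. JNK generally prefers serine, so change any threonine acceptors to serine, retaining the +1 proline. Also try proline at -2 and a different docking motif such as JIP1's. Sites N-terminal to the motif tend to be very slow, so move any to about 13 to 43 residues downstream. Within that range, spacing usually matters less than the acceptor and its flanks. Compare initial rates, because these patterns may not hold for your substrate and tighter docking can slow turnover.
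- In week four, titrate enzyme against the winner, aiming for about 10% ATP conversion in 30 to 60 minutes. Include 0.01% Tween-20 to limit adsorption. Require Z-prime above 0.5 and matching IC50s for several known inhibitors, especially any that bind the docking site.

If the chemists currently get full curves on everything, screen at one concentration in duplicate and titrate only the hits. Together with miniaturisation, that could cover the increase even if no variant wins.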